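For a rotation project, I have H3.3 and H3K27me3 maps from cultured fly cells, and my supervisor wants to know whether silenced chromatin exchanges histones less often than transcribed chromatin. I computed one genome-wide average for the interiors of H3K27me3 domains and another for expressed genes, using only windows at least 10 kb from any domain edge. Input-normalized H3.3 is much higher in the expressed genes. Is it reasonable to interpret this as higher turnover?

H3.3 can point the wrong way when you zoom in on particular classes of domain edge. At dCTCF-bound edges, for instance, a narrow low-salt H3.3 peak coincides with less incorporation of newly made histones than in the adjacent chromatin. Your windows all lie at least 10 kb from an edge, and you are comparing broad averages, which is where H3.3 and turnover agree. So yes, your interpretation is reasonable. Plot the two distributions and report that H3.3 levels indicate more exchange in expressed genes than inside silenced domains.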